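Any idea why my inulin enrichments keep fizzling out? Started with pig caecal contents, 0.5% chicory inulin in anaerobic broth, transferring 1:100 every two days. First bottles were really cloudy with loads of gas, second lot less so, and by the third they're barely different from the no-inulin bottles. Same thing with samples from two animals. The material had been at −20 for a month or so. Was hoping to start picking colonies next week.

My best bet is that you're diluting out nutrients supplied by the caecal contents. In order, I'd try these:

1. Supplement the broth with 10% sterile clarified rumen fluid or caecal extract, or with yeast extract, haemin, vitamins and volatile fatty acids.
2. Check pH at transfer. Below about 5.5, acid may be killing the cells, so add buffer, halve the inulin and transfer at 24 hours.
3. Rule out oxygen using resazurin, fresh cysteine and flushed syringes.
4. Use fresh contents, since storage at −20 kills many anaerobes.

Restart with plain and supplemented broth side by side, transferring 1:20, with no-inulin controls. Rescue by the supplement points to nutrients. For colonies next week, plate the first bottles or fresh contents onto supplemented inulin agar now, then confirm inulin use in broth.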